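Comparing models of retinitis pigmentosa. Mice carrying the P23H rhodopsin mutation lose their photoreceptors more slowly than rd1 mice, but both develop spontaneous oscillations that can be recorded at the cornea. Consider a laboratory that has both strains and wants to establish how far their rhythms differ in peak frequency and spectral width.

Record both strains under ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), supplementing with 10% ketamine doses before an hour passes and omitting benzodiazepines. The rd1 peak then lies at 10-15 Hz, consistent with isolated retina, and is about 5 Hz wide, whether or not the mouse is paralysed and ventilated. Urethane, the customary long-acting choice, moves it to 7-8 Hz and narrows it by about 4 Hz. Such a shift could conceal or create a strain difference.

Because P23H oscillates near 5 Hz, separate it from breathing artefacts by gradually slowing ventilation to 60 breaths per minute on pure oxygen, monitoring gas exchange. Record in darkness, filter five-second epochs at 1-45 Hz and average the artefact-free spectra. Fit log power as an aperiodic background plus Gaussian peaks, then compare their means and widths (2.355 standard deviations). Healthy controls should show no peak.

The urethane effect rests on little data and should not be assumed equal in P23H. Isolated retinas offer an independent check, and values obtained under different anaesthetics should never be compared as strain effects.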